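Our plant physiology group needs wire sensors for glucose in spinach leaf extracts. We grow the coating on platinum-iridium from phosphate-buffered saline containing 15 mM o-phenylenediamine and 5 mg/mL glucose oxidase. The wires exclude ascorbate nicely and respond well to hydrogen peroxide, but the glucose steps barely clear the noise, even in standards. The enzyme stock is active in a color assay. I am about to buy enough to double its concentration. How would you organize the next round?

Hold off on that purchase, because the likeliest limit is your 15 mM monomer. How much active oxidase ends up in the film can depend heavily on monomer concentration, and having more enzyme per monomer does not predict better loading. The polymer seals itself even in a weak bath, so excellent ascorbate exclusion can coexist with a glucose response that is dozens of times too low.

Begin by taking bare ascorbate readings on fresh wires. Coat several in your present bath and several with 300 mM monomer, all at +0.7 V versus saturated calomel for 15 minutes. This pairing matters most. The evidence is limited and not every laboratory finds the same direction, so let your own wires confirm it.

Next, stay at 300 mM and cut the enzyme to 1 mg/mL. You can expect about the same sensitivity for a fifth of the protein. Prepare one more set in distilled water with no salt, which seals more slowly but may reduce relative interference. Potassium chloride is a poor substitute, as it can cost about half the signal.

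For every wire, add glucose until the response approaches a plateau, and fit the current density with J = Jmax/(1 + KM/[glucose]). Take Jmax/KM as the sensitivity. If loading was the trouble, Jmax should climb sharply, whereas a large KM would suggest that substrate has difficulty getting in. Express the glucose slope as a percentage of that wire's peroxide slope, aiming for roughly 2%.

Confirm that coated wires pass only 0.1–0.3% of their bare current in 1 mM ascorbate, and test weaker solutions because the response is not proportional. Finally, pick the recipe giving the least ascorbate current per unit of glucose current at the levels in your extracts. Recalibrate regularly, since none of these checks establishes how long a wire will last.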